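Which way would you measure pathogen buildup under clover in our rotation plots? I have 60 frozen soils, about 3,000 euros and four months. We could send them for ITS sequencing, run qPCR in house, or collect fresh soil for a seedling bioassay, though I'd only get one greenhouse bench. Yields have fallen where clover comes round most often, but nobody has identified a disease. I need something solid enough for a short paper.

I would make the bioassay the core of the paper, because it tests whether something living in the soil harms clover. ITS sequencing only suggests candidates and largely misses oomycetes and nematodes, while qPCR needs a known target.

1. In the first fortnight, collect fresh soil from about 18 plots spanning clover frequency, keeping plots separate. Inspect roots and crowns, and send a subset for nematode counts and pH and nutrient tests, including potassium and boron. Allow about 900 euros.

2. Mix 10 to 20 percent live or autoclaved field soil into a common sterilised substrate, which evens out fertility. Four small pots per plot and treatment makes 144, which should fit one bench. Give all pots rhizobia, randomise them and use separate saucers.

3. After six to eight weeks, measure survival, dry weight, root rot and nodulation. A live-soil growth penalty that increases with clover frequency is your key result, with plots as replicates. Allow 400 euros.

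4. Isolate from damaged roots and identify the cultures by Sanger sequencing, then run qPCR for the best one or two suspects on your 60 frozen soils with the remaining money.

If no suspect emerges, spend that remainder on ITS sequencing instead. A negative bioassay would not exclude Sclerotinia crown rot, so also check the field for dead patches and sclerotia in early spring.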